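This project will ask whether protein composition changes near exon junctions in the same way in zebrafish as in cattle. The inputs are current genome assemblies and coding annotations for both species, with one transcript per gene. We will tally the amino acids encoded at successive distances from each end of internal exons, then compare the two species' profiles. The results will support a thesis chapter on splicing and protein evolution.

A hasty verdict would mark the zebrafish result as suspect because that species' predicted splicing enhancers conflict with its exon boundaries. That would put the problem in the wrong place. It arises when a predicted motif list is used to scan exons, so that the answer depends on which hexamers were listed. Our counts come directly from annotated codons, and no list enters the calculation. The standard comparison will go ahead as follows.

1. We will extract internal coding exons from the chosen transcript of each gene and trim partial codons from both ends, so that every counted unit encodes one amino acid.
2. Each exon will be halved, with each half assigned to its nearer boundary. This prevents a codon in a short exon from being counted at both ends.
3. Codons will be sorted into 23 groups. Leucine, arginine and serine will each contribute a twofold and a fourfold block, since blocks encoding the same amino acid differ in their bases.
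4. At every position from codon 2 to codon 34, we will divide each group's count by the total number of codons at that position. Proportions are needed because fewer exons reach the more distant positions.
5. For each group, we will calculate Spearman's correlation between proportional usage and distance, separately for the 5′ and 3′ ends in each species. Negative coefficients indicate preference near the boundary, and positive ones indicate avoidance.
6. At each end, we will plot the 23 zebrafish coefficients against the 23 cattle coefficients and calculate their rank correlation. A strong positive value will mean that the two species favour and avoid much the same amino acids.

Zebrafish boundary trends closely match mammalian ones, so we expect broad agreement. We will report the coefficients and the two between-species correlations as our measure of how similar the exon ends are.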